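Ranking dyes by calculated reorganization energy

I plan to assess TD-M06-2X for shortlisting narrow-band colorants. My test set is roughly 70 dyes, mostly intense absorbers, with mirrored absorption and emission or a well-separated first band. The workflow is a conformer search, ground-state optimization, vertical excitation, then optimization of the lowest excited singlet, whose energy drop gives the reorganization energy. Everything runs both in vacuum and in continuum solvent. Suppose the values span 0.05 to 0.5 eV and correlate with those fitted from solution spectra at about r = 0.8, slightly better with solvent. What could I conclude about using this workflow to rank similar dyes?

The energy drop during excited-state optimization measures how far the geometry relaxes, which largely sets vibronic bandwidth. A change in state order along the way could give a spurious value, but that requires a nearby second state. Well-separated bands or mirrored emission in mostly intense absorbers make this uncommon, and any stray cases are already included in the observed correlation.

You can therefore conclude that the workflow is useful for shortlisting similar dyes. An r of 0.8 accounts for about 64% of the variance across a tenfold range, enough to separate likely narrow-band dyes from broad ones, though not to order close neighbours. Use the solvent version and take the lowest-energy group forward for measurement.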